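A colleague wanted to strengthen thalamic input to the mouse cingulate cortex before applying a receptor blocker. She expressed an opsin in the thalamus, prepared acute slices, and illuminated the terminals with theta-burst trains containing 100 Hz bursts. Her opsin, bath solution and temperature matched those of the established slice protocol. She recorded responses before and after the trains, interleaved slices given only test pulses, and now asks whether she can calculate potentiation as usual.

A hasty review would wrongly demand a new protocol screen. That is needed when slice protocols move into awake animals, where some work and others do essentially nothing. In awake mouse orbitofrontal input to dorsomedial striatum, expect little from theta-burst or 5 Hz, but strong depression from minutes at 60 Hz. Evidence is thin and labs differ, so check any awake preparation yourself.

She used a slice protocol in matching slices, so she should proceed. For each slice, calculate 100 × final amplitude / baseline amplitude. Average by condition within each mouse, then subtract the control value.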